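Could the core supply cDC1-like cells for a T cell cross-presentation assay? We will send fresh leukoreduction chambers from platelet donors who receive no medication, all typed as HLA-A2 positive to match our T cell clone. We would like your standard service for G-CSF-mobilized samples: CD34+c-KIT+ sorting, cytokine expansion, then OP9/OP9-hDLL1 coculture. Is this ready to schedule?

An HLA mismatch would ordinarily be our first question, but your typing answers it. We would hold the booking because an established procedure is being given a new starting material. A method's record vouches only for the material it was run on, and similar-looking cells may need different support.

Your donors receive no G-CSF, so our usual yields may overstate what you would get, leaving you short on assay day.

Without mobilization, adult blood progenitors may not expand in cytokines and may grow weakly on OP9-only layers. We suggest plating them straight after sorting, 1,000 per well, on 2,250 human marrow mesenchymal stromal cells (irradiated at 16 Gy) plus 750 OP9-hDLL1 cells (30 Gy). The human cells probably sustain growth. Expansion can reach about 100-fold, with roughly tenfold more live cells than on OP9/OP9-hDLL1 and a higher cDC1-like fraction. Not every laboratory finds this necessary, so send one chamber first, and we will compare the two layers at days 14 and 21.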